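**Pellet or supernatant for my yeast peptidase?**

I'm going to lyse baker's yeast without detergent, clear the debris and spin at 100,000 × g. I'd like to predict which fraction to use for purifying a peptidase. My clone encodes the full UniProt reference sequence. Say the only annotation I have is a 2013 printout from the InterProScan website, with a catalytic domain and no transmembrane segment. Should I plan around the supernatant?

**Best answer**

Don't choose a fraction from that printout. Around 2013, the website could leave out terminal membrane helices when the submitted protein was exactly the same as a UniProt record, which yours is. Nobody can assume from that experience that yeast peptidases were affected, but it is reason enough to retest before planning a purification.

Paste the whole, unmodified sequence into TMHMM and into SignalP themselves, then look at where any helix falls.

- A helix near the C-terminus, after the catalytic domain, points to an anchor. Plan on the membrane pellet and a detergent extraction.
- A helix at the very beginning may be a signal peptide. See whether SignalP predicts cleavage before counting it as an anchor.
- If there is no anchor anywhere, the protein is predicted soluble. Expect it in the supernatant once your lysis has opened the compartment that holds it.

Going by the printout alone risks throwing your enzyme away with the pellet. Run the two predictions first, and write the purification around the fraction they indicate.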